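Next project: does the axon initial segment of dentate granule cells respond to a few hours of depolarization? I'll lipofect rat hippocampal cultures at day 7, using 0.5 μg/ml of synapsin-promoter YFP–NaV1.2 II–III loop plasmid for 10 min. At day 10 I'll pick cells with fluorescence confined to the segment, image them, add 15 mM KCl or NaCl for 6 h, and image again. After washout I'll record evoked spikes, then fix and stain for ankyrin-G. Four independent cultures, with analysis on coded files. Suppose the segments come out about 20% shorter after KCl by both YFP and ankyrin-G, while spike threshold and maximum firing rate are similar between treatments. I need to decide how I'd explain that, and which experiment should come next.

Let's start with the reporter, because the II–III loop binds ankyrin-G through the same motif that native sodium channels use. Could it displace them and distort firing? To hide an effect of shortening, it would have to remove enough channels that segment length hardly mattered. With a brief, low-dose transfection, a modest promoter and cells chosen for confined fluorescence, we are probably well short of saturating the scaffold. Both treatments carry the reporter, and heavy displacement should show as slow, high-threshold spikes in the NaCl cells too. That makes it an unlikely explanation, and a few untransfected neighbours would provide an easy benchmark.

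Could the segments have recovered during washout, so that we recorded from normal cells? We fix after recording, and ankyrin-G is still about 20% shorter. The structural change was therefore present when we measured spikes, and it involves the native scaffold.

Now, how much should firing change? If channel density stays constant, we lose about a fifth of the segment's sodium conductance. Threshold depends roughly logarithmically on that conductance, so with a slope of about 5 mV we would expect a rise of only 1–2 mV. That is easily lost in variation between cells, and maximum firing rate depends heavily on potassium currents and sodium channel recovery. Six hours of depolarization could also modulate channels in an offsetting direction, but we don't need that to explain the result.

So we would report real structural shortening with no detectable change in these two firing measures, most simply because its electrical effect is small. Next, we should repeat KCl versus NaCl with and without a calcineurin inhibitor such as FK506, since calcineurin is a good candidate for driving the shortening. In Prox1-confirmed granule cells, we would relate each cell's length change to axonal sodium current, the initial component of the spike upstroke, rheobase and input resistance. Sodium current falling with length, and rescued when shortening is blocked, would support a modest direct effect. Current maintained despite shortening would point to channel compensation.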